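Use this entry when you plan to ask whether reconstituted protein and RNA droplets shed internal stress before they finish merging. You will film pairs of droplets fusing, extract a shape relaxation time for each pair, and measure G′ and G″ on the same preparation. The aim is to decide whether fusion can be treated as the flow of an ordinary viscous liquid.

1. Convert frequencies to ω = 2πf and fit both moduli to G′ + iG″ = Σ iωηₙ/(1 + iωτₙ) with two terms. The crossover alone makes some condensates seem to lose stress too quickly, because it favors the fast mode when that mode's viscosity is more than around a quarter of the slow mode's.

2. Repeat with one term and compare residuals, because an unnecessary mode yields an arbitrary time. If one suffices, use its time below. For aged or gel-like droplets, confirm that even two are adequate.

3. Record the slow time τ₁, its error, the fast time and the viscosity ratio. The slow time governs how long stress lingers.

4. Remove the two lowest frequencies and refit. If τ₁ drifts, or 1/τ₁ lies under the measured ω range, acquire slower data, since the sweep has not pinned it down.

5. Compare the summed viscosities with passive bead tracking, which provides an independent test.

6. Divide τ₁ by each pair's fusion time, since fusion depends on droplet size. Treat fusion as purely viscous where this ratio is well below one, and use a viscoelastic analysis elsewhere.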